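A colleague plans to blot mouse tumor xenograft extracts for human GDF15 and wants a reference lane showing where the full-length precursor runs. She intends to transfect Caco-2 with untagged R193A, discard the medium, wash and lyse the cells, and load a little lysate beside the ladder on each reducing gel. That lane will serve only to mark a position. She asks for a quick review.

Load the lysate as proposed, because it contains the species she needs. Caco-2 lysates hold almost only precursor, even with wild-type GDF15. R193A becomes a concern when someone credits a biological effect to precursor alone: although it curbs processing in SW480, HCT116 and LoVo, Caco-2 medium still contains a mature-sized band. Here the medium is discarded and no activity is being inferred. Whatever it contains cannot alter where the precursor migrates, so a tagged comparison of media would add nothing to this job. The plan is approved unchanged.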